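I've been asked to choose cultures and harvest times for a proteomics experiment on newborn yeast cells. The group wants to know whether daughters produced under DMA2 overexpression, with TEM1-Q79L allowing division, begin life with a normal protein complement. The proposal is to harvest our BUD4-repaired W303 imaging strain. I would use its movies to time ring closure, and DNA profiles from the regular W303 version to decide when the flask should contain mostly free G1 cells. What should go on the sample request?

Everything downstream assumes that the flask will hold separated daughters, and the proposed evidence for that comes from a different strain. Regular W303 has truncated Bud4. With it, TEM1-Q79L fully restores division by cytometry under DMA2 overexpression, and with repaired BUD4 it doesn't. Most repaired cells still shed their septins and constrict, and the culture grows, so nothing in the movies need look alarming. I could end up comparing attached or undivided cells with free wild-type daughters and calling the difference a property of newborns.

The harvest time has to come from the strain I film and harvest, so I'll work in this order.

First, I'll confirm BUD4 in both candidates and give each wild-type and DMA2-only controls with its own allele.

Second, I'll run the synchronized time course on the imaging strain itself. That means raffinose growth, G1 arrest, 1% galactose 30 minutes before release, and sampling in raffinose plus galactose at 30 °C. I expect no normal return of 1C. I'll digest the walls of an aliquot to learn whether those cells are merely attached.

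Third, I'll run the truncated set alongside, since it is my likely source of daughters and I need its timing. I won't use a bud4 deletion instead, because that alone clears septins in most cells overexpressing DMA2.

Fourth, I'll get ring timing from a truncated strain carrying Shs1-mCherry and Myo1-GFP, using that same clone in the cytometry. I'll induce for about 90 minutes, film every 2 minutes for 2 hours at 30 °C, and log clearance, constriction, division and growth separately.

The group's question requires free daughters and doesn't depend on full-length Bud4. I'll therefore request the truncated suppressor strain and its matching wild type, state the allele on the form, and harvest each when its own 1C peak returns.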